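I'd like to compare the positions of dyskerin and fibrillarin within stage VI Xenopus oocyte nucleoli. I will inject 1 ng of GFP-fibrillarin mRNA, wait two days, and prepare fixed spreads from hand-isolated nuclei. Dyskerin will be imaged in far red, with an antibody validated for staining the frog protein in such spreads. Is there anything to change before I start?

Yolk autofluorescence is what people usually fear, but isolating the nuclei leaves the yolk behind.

Looking for a core subunit in a long-established organelle does recall another problem. Freshly made copies can be turned away, probably because the old ones keep their seats. Thus tagged dyskerin doesn't detectably accumulate in oocyte nucleoli, despite the success of its partners Gar1 and Nhp2, and that experiment belongs in embryos.

For this to happen, your signal would have to come from dyskerin that still needs to get in. Your antibody detects the oocyte's own protein, which is there already. The only newcomer is fibrillarin, and it joins these nucleoli readily.

Go ahead in oocytes as written. Stain the spreads under your validated conditions, image the two channels, and compare their profiles across each nucleolus.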